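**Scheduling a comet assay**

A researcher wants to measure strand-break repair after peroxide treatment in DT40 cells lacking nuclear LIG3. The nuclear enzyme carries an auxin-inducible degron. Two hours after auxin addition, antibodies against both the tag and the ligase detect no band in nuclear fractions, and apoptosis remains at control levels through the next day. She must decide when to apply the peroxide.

The customary approach is to wait for a blank western, which fails if the band outlasts activity. After LIG3 gene deletion in DT40, it can persist into apoptosis, so timing requires an extract plasmid-joining assay. Reports of that mismatch are mixed, and it should be checked in each deletion line.

Here the band disappears while the cells are healthy, so the blot is a suitable guide. She should check its detection limit with diluted control lysate, apply peroxide at two hours, and compare comets with those from cells given no auxin.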